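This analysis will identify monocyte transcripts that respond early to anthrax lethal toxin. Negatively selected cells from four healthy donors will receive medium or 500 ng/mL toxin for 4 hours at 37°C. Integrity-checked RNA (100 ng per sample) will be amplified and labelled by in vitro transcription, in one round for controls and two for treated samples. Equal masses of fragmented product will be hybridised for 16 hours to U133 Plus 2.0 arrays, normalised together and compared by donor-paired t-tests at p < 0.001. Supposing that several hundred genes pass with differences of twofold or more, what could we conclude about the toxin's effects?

Each round of in vitro transcription copies some sequences more efficiently than others. A second round also needs fresh, usually random, priming, which shortens the products and favours their 3′ ends. Probes further upstream lose signal, and other sequences gain in relative terms.

Would that distortion cancel in our comparison? It largely would if all samples were amplified alike, but only the treated samples receive the second round. Among roughly 54,000 probe sets, this could readily shift hundreds by twofold or more. Because the bias recurs in every donor, paired tests will reward it with small p values. Equal loading and joint normalisation cannot remove sequence-specific effects. Chance is a lesser concern, contributing roughly 55 hits before the fold-change filter.

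We could therefore attribute none of the listed changes to the toxin with confidence. Some may be real, but treatment and amplification are completely confounded. We should give every sample the same number of rounds, process donor pairs together, and confirm leading candidates by RT-qPCR on unamplified RNA.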